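Dear student,

Warming a temperature-sensitive yeast mutant is meant to put one protein out of action. But an hour's heat also curbs stress granules, the clumps that appear during starvation, possibly by raising chaperone levels. With the normal cells impaired too, a real granule defect is hidden.

Likewise, a nature film is meant to give psychologists an uneventful comparison for exercises that induce detachment. Watched alone in a dim room, it makes people feel detached anyway, and the exercise seems feebler than it is. Both yardsticks lean toward the thing being measured.

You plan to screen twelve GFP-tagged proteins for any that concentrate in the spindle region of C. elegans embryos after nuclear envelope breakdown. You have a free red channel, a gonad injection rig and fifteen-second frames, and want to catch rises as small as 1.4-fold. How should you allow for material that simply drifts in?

You need a tracer as your uneventful comparison, and if it too concentrates, every candidate will be marked down. The obvious choice, size-matched dextran, does exactly that, for reasons still unknown. Your weaker hits could disappear.

Settle the polymer first, because dextrans of different sizes gather at practically the same time. The sparse evidence favours polyethylene glycol (PEG), which doesn't gather there. I would try nonreactive rhodamine-PEG of 20–40 kDa, allowing at least three hours after injection. Before screening, look for dark pronuclei followed by a spindle-to-cytoplasm ratio near one, like that of free GFP. If you see both, score your candidates against that plateau.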